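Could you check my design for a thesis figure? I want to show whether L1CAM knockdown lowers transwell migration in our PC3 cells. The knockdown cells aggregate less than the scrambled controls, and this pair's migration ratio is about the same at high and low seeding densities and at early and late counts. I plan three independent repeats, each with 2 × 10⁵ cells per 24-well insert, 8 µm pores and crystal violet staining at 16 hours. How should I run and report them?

A transwell count comes from cells that settle on the membrane, get away from their neighbors and pass through a pore before you fix them. It can therefore depend on crowding and timing when two lines differ in adhesion. C4-2 cells overexpressing L1CAM, for example, fall below their controls in a dense, longer assay and exceed them in a sparse, shorter one. A change in aggregation would normally make me ask for both protocols.

Your pair, however, already gives similar ratios across densities and times. That settles what the extra protocol would check, so the dense assay is enough.

Make single-cell suspensions and seed equal numbers of viable cells, with scrambled controls on every plate. At 16 hours, swab the upper surface, fix and stain the membranes, and count fields chosen by the same rule for each insert. Divide the mean knockdown count by the mean control count within each repeat. Go ahead with your design, and report the three ratios along with the seeding number and incubation time.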